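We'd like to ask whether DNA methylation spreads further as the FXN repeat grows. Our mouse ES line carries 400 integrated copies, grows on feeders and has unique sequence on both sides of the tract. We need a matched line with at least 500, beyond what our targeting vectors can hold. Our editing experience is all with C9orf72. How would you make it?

Since you can't deliver the extra DNA, the cells must generate it during repair. Whenever that is so, experience with one sequence is an uncertain guide, because the same injury can have different outcomes elsewhere. C9orf72 would steer you towards a nickase, which expands that hexanucleotide and spares its flanks. At the FXN and TCF4 triplets, however, nicking may yield no detectable gains, and nobody knows why. Borrowing it could leave you without a comparison line.

I would cut both strands once, about 15 bp from the tract, using wild-type Cas9 ribonucleoprotein. Electroporate two million cells with about 120 pmol of Cas9 and 230 pmol of guide, without donor or selection. Pick 200–300 colonies on day ten and run PCR across the repeat beside parental DNA. Expect mostly unchanged tracts, and gains of 100–240 copies in around 3%. Results vary between labs, so let the first plate test that rate. Verify candidates with long reads, and measure methylation against cut siblings of unchanged length, since cut-site indels could have effects of their own.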